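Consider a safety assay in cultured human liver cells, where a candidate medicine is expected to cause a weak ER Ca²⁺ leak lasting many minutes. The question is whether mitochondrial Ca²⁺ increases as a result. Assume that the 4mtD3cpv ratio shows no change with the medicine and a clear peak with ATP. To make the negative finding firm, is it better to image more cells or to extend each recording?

Start with how a trace arises. For simple one-site binding, the occupied fraction at Ca²⁺ concentration C is θ = C/(Kd + C). A small change gives Δθ ≈ ΔC × Kd/(Kd + C)², and the resulting signal must exceed noise and drift. ATP's large ΔC can clear that threshold while a small one fails. More cells reduce random noise, but neither option enlarges the response to a given ΔC.

Lowering Kd can enlarge it when C is low. At an assumed 0.1 µM, the slope is about 2.4 per µM for mito-R-GECO1 (listed Kd about 0.14 µM) and 1.2 for 4mtD3cpv (0.6 µM).

This sketch ignores cooperativity, optical range and pH, so it only suggests why mito-R-GECO1 can rise during a slow leak in a cardiac line while 4mtD3cpv stays flat. R-GECO1's pH sensitivity could also contribute, and in liver cells the mismatch is a risk to test.

Before taking either option, compare both probes on sister coverslips with time-matched vehicle and matrix pH controls. Accept a red-only rise if pH cannot explain it or uniporter block removes it. If neither responds, verify ER release and titrate the dose before reporting no detectable transfer.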